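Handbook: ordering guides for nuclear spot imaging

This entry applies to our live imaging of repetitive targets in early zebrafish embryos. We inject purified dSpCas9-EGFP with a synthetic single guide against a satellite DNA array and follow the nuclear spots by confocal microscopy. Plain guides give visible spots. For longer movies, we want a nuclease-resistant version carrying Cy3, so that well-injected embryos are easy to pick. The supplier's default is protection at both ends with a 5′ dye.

The usual approach is to protect both ends and attach the dye where convenient, and its flaw is that it ignores whether the protein needs one of those ends left alone. That matters for dCas13 RNA imaging, where one end of the short guide is the direct repeat that the protein recognizes. Cy3 on that end can abolish dPspCas13b labeling, so Cas13 guides are modified on the spacer end only.

Our protein is dSpCas9. It grips the internal scaffold of its single guide, and the terminal nucleotides at both ends tolerate standard protection. The supplier's default is appropriate.

1. Confirm that the order uses the SpCas9 scaffold and that the target lies next to a suitable PAM, because binding to DNA requires both.

2. Request 2′-O-methyl phosphorothioate on the three terminal nucleotides at each end. Exonucleases can attack from either side, and this is established chemistry for Cas9 guides.

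3. Accept the 5′ Cy3. It is simple to add at the end of synthesis and is compatible with Cas9 binding.

4. Ask for HPLC purification, since free dye and truncated RNA contribute fluorescence or material that does not label the target.

5. Preassemble the protein with a slight excess of guide, so that little fluorescent protein remains unloaded. Inject at the one-cell stage, at the dose that already works with plain guides, so that the complex spreads through the embryo.

6. Include siblings given the plain guide and a non-targeting guide. The first provides a baseline for contrast, and the second reveals aggregates that could pass for spots.

7. Pick embryos by Cy3, but score nuclear spots in the EGFP channel, because the dye glows whether or not the guide is working.

8. Verify a new target by DNA FISH to establish that the spots are the intended array, and then record the movies as usual.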